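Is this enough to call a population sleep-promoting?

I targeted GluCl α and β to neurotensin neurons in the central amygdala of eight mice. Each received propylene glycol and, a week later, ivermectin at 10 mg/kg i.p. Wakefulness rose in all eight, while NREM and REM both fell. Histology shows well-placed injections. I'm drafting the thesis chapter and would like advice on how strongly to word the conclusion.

Best answer: The 10 mg/kg dose is what stands out. That amount can make mice sleep less, in both NREM and REM, without any working GluCl. Agreement across eight animals doesn't help, since all eight got the drug.

For now, write, "The changes match the effect of ivermectin itself and cannot be attributed to the targeted neurons." Even "suggests a role" goes too far, although the cells may yet prove to regulate sleep.

To find out, first make a control cohort with identical surgery and β alone, which yields no functional channel.

Second, use them to find your dose, because everything else depends on it. Collect 24 hours of baseline EEG/EMG and 48 hours or more after each candidate. Start at 5 mg/kg, which can silence cells without a detectable change in control sleep. Halving it again to 2.5 risks losing the phenotype altogether. Accept a dose only if no state shifts and the confidence intervals rule out an effect of the size you're pursuing. Support for this narrow range is limited and comes from dopamine neurons, so yours could differ.

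Third, show reduced activity in α+β mice on the second day, using electrophysiology or c-Fos with a neurotensin marker.

Fourth, inject both cohorts with vehicle and then ivermectin, at the same circadian hour, and record for four days. Examine every light and dark period separately, since silencing effects can be delayed and confined to one phase.

Fifth, calculate (ivermectin − vehicle) in α+β mice minus (ivermectin − vehicle) in β-only mice. The group × treatment interaction tests your claim.

Finally, repeat the drug-only control under sleep deprivation if you plan to discuss rebound.

You can also give controls 10 mg/kg to learn whether your original effect exceeds the drug's. Measure that yourself, as no standard correction exists.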